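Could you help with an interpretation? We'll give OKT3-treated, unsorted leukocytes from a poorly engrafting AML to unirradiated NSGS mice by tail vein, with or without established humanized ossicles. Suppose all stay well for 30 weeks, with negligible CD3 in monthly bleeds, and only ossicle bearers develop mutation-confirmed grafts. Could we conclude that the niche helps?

Your design relies on a pretreatment that probably just marks unwanted cells for disposal, so it matters where they land. Marked cells seem harder to clear from tissue than from blood. When weak AML goes directly into ossicles or bone, T cells can survive OKT3 and cause graft-versus-host disease before leukemia appears, spoiling such comparisons.

Your cells enter the circulation, however, where this pretreatment ordinarily works, and from which AML reaches ossicles without irradiation. Experience varies among labs, but your CD3 stains provide the check. So yes, you could conclude that ossicles support this sample. Keep the protocol, and score each ossicle separately from mouse marrow.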